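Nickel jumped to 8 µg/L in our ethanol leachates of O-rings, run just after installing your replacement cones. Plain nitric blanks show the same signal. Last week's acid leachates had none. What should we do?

The new cones are the likeliest source, assuming they are nickel or nickel plated. Fresh cones can shed nickel until conditioned, and the same signal in nitric blanks points away from the O-rings and ethanol. Hold these results rather than subtracting such a large blank.

1. Run fresh 2% nitric acid from a different bottle in a clean tube. If the nickel disappears, replace the contaminated acid or vessels. Otherwise, check that masses 60 and 62 give similar concentrations, confirming real nickel.
2. Inspect the cones for damage, sonicate them in ultrapure water for five minutes, then dry and reseat them. Avoid acid soaks, which attack nickel.
3. Condition them by aspirating about 50 mg/L calcium in 1% nitric acid for 20 to 30 minutes. Rinse, retune and run blanks until stable. A falling signal suggests they are settling.
4. If nickel stays high, refit the old cones. A clean blank then implicates the new pair, so send us both readings and the lot number to pursue a replacement. If it remains high, clean the spray chamber and injector and change the pump tubing.

Once blanks are back to normal, recalibrate and rerun the leachates with an ethanol procedural blank. Dilute to about 2 to 5% ethanol and match the standards. For routine trace nickel work, platinum-tipped cones usually give a lower background.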